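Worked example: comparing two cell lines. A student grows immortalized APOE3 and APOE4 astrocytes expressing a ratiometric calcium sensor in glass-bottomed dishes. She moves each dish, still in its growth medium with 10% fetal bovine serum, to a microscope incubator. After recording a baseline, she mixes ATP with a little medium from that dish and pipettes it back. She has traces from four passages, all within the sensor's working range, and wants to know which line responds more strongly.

The ordinary comparison of peaks answers her question. Such comparisons can mislead when cells are moved into serum-free saline, because a few minutes without serum can lift APOE3 responses to the APOE4 level. Her cells stay in complete medium, and the ATP arrives in that same medium, so no withdrawal occurs.

She should subtract background, calculate each cell's peak ratio minus its resting ratio, and average by line within each passage. She can then compare the lines, paired by passage, and report the difference with its confidence interval.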